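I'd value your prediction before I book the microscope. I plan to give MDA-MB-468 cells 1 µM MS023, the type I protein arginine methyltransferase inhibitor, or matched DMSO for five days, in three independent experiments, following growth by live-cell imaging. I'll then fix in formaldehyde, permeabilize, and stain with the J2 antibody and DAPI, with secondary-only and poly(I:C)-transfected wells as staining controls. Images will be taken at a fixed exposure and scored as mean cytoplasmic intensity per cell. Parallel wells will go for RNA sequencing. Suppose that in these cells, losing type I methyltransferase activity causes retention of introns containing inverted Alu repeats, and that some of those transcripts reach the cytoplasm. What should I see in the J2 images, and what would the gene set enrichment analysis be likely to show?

I'd expect brighter, probably punctate cytoplasmic J2 staining after MS023, and interferon responses among the most positively enriched gene sets.

Two oppositely oriented Alus in a retained intron can fold into a duplex approaching 300 base pairs. J2 needs only about 40, so exported transcripts should add to the cytoplasmic signal. Secondary-only wells should be nearly dark and poly(I:C) wells strongly positive, so set the exposure to avoid saturating those.

I do wonder about mitochondrial double-stranded RNA, since J2 sees that too. But it is present in both arms, so it mainly gives the DMSO cells a visible baseline and trims the fold change. I'd still expect a rise, though I wouldn't guess its size.

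Those same Alu duplexes are ligands for sensors such as MDA5, which signals through MAVS to induce interferon and its target genes. Five days allows time for the methyl marks to decline, the RNA to accumulate and that response to develop. So I'd look for the interferon alpha and gamma response sets, along with antiviral and probably NF-κB signalling, driven by genes such as IFIT1, ISG15, MX1 and the OAS family. Growth will probably slow over the later days, in which case E2F targets and G2/M checkpoint sets should be negatively enriched.

I'd go ahead and book the microscope.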